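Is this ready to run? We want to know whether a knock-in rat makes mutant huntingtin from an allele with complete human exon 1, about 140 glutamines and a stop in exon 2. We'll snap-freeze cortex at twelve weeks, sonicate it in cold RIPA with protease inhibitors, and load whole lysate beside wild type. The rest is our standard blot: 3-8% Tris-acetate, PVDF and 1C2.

Degradation during preparation would be most people's worry, but rapid freezing and cold lysis with inhibitors address it.

What concerns me is asking a standard method to rule on a new, scarce form of a protein with no positive control of that form. Carrying the right epitope doesn't guarantee detection, and a method that fails looks just like a protein that is absent. Your shortened huntingtin is such a form, so an expressing rat could be written off as a null.

In knock-in mice, 1C2 can miss exon 1-sized huntingtin, while mEM48 shows both the soluble fragment and aggregates. PVDF can lose the fragment too. Findings are mixed even in mice, so in rats this is a suspicion to test before you commit the samples.

Prepare replicate sets of mutant rat, wild-type rat and repeat-matched exon 1 transgenic mouse lysates. Compare both antibodies on both PVDF and nitrocellulose, transferring the stacking region and starting mEM48 at 1:50. Keep the full height of each blot, because the mouse fragment can run near 100 kDa on Tris-acetate, against 50 kDa on Tris-glycine gradients. Plan on mEM48 with nitrocellulose, and proceed if the pilot gives a band that lines up with the control and is missing from wild type.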